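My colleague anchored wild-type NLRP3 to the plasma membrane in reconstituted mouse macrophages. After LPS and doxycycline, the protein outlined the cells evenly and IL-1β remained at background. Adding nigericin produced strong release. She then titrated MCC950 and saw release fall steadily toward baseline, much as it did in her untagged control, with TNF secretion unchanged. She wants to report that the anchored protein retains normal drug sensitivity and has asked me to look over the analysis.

The usual approach treats MCC950 as a straightforward test of NLRP3 activity, and its flaw is that some fusions escape the drug while still using their NACHT domain. That happens when a scaffold clusters the protein and activates it without a trigger, probably by loosening the closed conformation that MCC950 holds. Such constructs call for inhibitors with other mechanisms and a Walker A mutant.

Her protein, however, was evenly distributed and silent until nigericin arrived. The anchor changes its location without forcing it into active clusters, so the cause of that resistance is absent. A membrane-tethered construct that still needs a trigger is expected to respond, and her curve can be read at face value.

She should proceed with the standard analysis. For each dose, she should calculate 100 × treated/vehicle using nigericin-stimulated wells of the same construct, then plot the anchored and untagged curves together. The TNF readings belong alongside them as a check on priming. Her conclusion stands for this mouse construct, and no extra inhibitor panel is needed.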